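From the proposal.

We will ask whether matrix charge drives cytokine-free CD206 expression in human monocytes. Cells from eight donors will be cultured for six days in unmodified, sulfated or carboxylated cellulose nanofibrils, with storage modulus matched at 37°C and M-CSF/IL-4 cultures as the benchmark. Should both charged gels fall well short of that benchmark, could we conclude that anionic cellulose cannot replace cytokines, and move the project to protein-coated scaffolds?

Review. The mechanical matching is careful, but the inference treats two examples as though they exhausted a category. Agreement between examples feels persuasive, yet it says little about a third when the feature that unites them does not by itself predict the outcome. Cells need not sort surfaces into the categories that we use.

Your category is anionic cellulose, and you have picked two of its weak inducers. I would expect about 25% positive cells with sulfate and 40% with carboxylate, beside about 20% without modification. You would very likely meet your stopping rule, and abandon the material on a conclusion that holds for those two gels alone.

Phosphorylated fibrils, at similar stiffness and substitution, give about 80%, comparable to the cytokines for this marker. The identity of the group therefore matters greatly. Please don't attach a mechanism to this, since none has been settled, and note that it rests on small donor groups and a single phosphorylated material.

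Add a phosphate arm for every donor, at about 0.5% solids and 0.84 mmol/g, and match the other gels' stiffness to it. State that the gel will be diluted as little as possible, with one volume of 10× PBS added to 19 volumes, followed by one volume of concentrated cells to 20.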